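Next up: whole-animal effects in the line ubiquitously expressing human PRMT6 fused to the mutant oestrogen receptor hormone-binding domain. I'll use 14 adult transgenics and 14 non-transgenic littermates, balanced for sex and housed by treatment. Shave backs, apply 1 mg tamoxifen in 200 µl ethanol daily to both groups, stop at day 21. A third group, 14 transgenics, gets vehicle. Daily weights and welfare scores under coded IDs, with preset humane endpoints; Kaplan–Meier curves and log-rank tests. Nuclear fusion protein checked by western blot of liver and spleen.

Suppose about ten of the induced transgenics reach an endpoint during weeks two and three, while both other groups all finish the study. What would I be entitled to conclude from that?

A humane endpoint registers weight loss or poor condition from any cause, so the first question is what would happen if activating the fusion protein were harmless. Tamoxifen can itself reduce weight, and a topical dose is both absorbed through skin and swallowed during grooming. However, the non-transgenic littermates receive the same dose, shaving and ethanol. Drug toxicity sufficient to remove ten of fourteen animals should be evident in that group too. Housing by treatment also prevents tamoxifen from transferring to the vehicle animals.

The transgene could instead cause illness through its insertion site or leaky activity. That should affect the vehicle-treated transgenics, which all finish. A hidden sensitivity to tamoxifen caused by the insertion remains possible, but it would have to be severe while producing no endpoints without the drug. Activation of a protein built to respond to tamoxifen is a much likelier explanation, particularly if the blots show increased nuclear fusion protein after treatment.

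The remaining limit concerns mechanism. The western blot reports abundance and location, whereas harm could arise from methylation or from excess nuclear PRMT6 occupying its binding partners. The hormone-binding domain lacks the receptor's DNA-binding domain and is an unlikely cause of such severe illness by itself. A catalytically inactive fusion expressed at a similar level would be needed to attribute the effect specifically to methyltransferase activity, but is unnecessary for establishing the whole-animal effect.

The result would therefore support the conclusion that tamoxifen activation of the ubiquitously expressed PRMT6 fusion causes severe morbidity in this line, with about 70% of adults reaching a humane endpoint within three weeks. Ten of fourteen against none in either control group is a clear difference, with log-rank p values likely below 0.001. It should be reported as reduced endpoint-free survival, leaving open the organ responsible and the requirement for catalysis.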